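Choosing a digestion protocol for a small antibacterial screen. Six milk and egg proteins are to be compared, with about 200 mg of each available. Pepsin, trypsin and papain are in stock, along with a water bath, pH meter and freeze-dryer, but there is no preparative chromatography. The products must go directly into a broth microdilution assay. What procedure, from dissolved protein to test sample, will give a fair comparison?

I would digest all six with pepsin under identical conditions and test the freeze-dried soluble fractions. Pepsin has a good record of releasing antibacterial peptides, and raising the pH stops it without heat or inhibitors.

1. Dissolve 50 mg of each protein at 10 mg/mL in water and adjust to pH 2.5 with HCl. Casein will clump near pH 4.6, so acidify it quickly with stirring. Reserve 20 mg of each protein as an undigested control.
2. Add 1.5 mg pepsin and incubate at 37 °C for four hours, correcting the pH at 15 and 30 minutes, then hourly. Carry an enzyme-only blank through every step.
3. Stir in 1 M NaOH gradually until the pH is stable at 8.0. Skip the customary 15 minutes at 80 °C, which can weaken lactoferrin digests and might skew your ranking. Record all acid and base added, and match the blank to the saltiest digest.
4. Spin at about 10,000 g for 15 minutes. Keep the pellets, since active peptides can precipitate.
5. Freeze-dry the supernatants and weigh them, subtracting the calculated NaCl so that you compare equal peptide masses.
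6. Redissolve at 20 mg/mL in water, adjust to pH 7 and sterilise through a small, low-binding 0.22 µm filter.
7. Test twofold dilutions from 10 mg/mL in polypropylene plates, with Mueller-Hinton broth at single strength in the wells and 5 × 10⁵ CFU/mL. Include the parent proteins, enzyme blank, a reference antibiotic, growth controls and uninoculated sample wells. Read after 18 hours.

You have enough for three independent digests of each protein. Report yield alongside MIC, and treat twofold differences as ties. Check digestion on a gel if possible, because native beta-lactoglobulin resists pepsin and ovalbumin digests slowly.

For resistant proteins, trypsin at pH 8 and 37 °C is a better second choice, while papain at pH 6.5 and 55 °C gives broader cleavage. Use either at 1:50. Both are active at pH 8, so stop at 95 °C for ten minutes. Heat may cost activity here too, so before rejecting a weak digest, retest it stopped with a suitable inhibitor, included in the blank as well. If everything is inactive, retest in 1% peptone, since broth salts can mask cationic peptides.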